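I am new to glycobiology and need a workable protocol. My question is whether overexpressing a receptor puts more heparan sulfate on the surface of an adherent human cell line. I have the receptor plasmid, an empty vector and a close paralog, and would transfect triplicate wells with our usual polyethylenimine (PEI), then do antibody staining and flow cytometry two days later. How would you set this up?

Keep your three plasmids, but deliver them with Lipofectamine. PEI depresses surface heparan sulfate staining in cultured human cells. A receptor that only counteracted it would outscore both vector and paralog without lifting anything above normal. Ephrin-B1 beats such controls in PEI-transfected HEK293T cells, while the behavior of your receptor and line is an open question.

Add untreated wells, since comparing them with vector wells shows whether delivery itself lowers staining in your line. Reserve separate samples for measuring receptor expression.

Harvest into PBS with 1% BSA and give the cells 30 minutes at 4 °C with 10 μg/mL 10E4. Follow with FITC anti-mouse IgM, leaving the primary out of one tube per condition. Count no fewer than 20,000 viable cells each.

Going by bench experience with Lipofectamine, vector and untreated wells should agree. With that baseline, say the receptor raises surface heparan sulfate only if it stains above both in this PEI-free run.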